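How far can we trust a reporter to leave its subject alone? Sensitive, slow calcium indicators let us watch rarely firing neurons in the mouse dentate gyrus. Strongly expressed, they also make those neurons more excitable, possibly by buffering calcium, and the animals can develop seizures weeks later.

In yeast, a tagged protein fragment is used to follow prion aggregates. A mutation that normally enlarges the aggregates can stop doing so when the fragment is present, perhaps because it draws in chaperones. One reporter creates an abnormality and the other conceals one, but each takes part in what it reports.

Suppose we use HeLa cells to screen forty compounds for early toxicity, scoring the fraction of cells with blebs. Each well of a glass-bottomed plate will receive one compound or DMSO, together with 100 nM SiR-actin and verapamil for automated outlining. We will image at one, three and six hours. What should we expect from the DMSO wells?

The wells we call untreated still contain a reagent that binds the structure being scored. Wherever that is so, the reference value may already include a response. The stain stands where the calcium indicator stood, and blebs take the place of seizures. We should expect the background to be raised, and might blame the solvent or the culture. As with the yeast tracer, real differences could also vanish, so mildly toxic compounds might pass.

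The timing is something we have to know about this particular stain. SiR-actin with verapamil can make HeLa cells bleb by our first time point. Dropping verapamil is insufficient, since 100 nM alone can give blebs and aggregates by our last, probably through filament stabilisation. Outline the cells with the weaker binder SiR-XActin, added at 0.5–1 µM two hours before the compounds. Leave verapamil out, and keep the probe in the dosing medium, because it washes out quickly.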